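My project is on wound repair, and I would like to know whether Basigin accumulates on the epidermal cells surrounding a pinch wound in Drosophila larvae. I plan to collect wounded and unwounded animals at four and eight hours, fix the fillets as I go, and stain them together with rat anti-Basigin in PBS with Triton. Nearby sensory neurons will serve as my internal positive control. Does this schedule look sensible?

Move the primary incubation ahead of fixation at every time point. Otherwise epidermal Basigin may be invisible even though your control neurons stain brightly. Incubate each live fillet in antibody, initially 1:100 in detergent-free saline, for 15 minutes, then rinse and fix. Replace Triton with Tween-20 in later buffers, as reported for this antibody, but don't rely on that change alone. Use unwounded epidermal borders as your positive control. Damaged cells may admit antibody, so check any wound-edge enrichment against a Basigin GFP trap.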